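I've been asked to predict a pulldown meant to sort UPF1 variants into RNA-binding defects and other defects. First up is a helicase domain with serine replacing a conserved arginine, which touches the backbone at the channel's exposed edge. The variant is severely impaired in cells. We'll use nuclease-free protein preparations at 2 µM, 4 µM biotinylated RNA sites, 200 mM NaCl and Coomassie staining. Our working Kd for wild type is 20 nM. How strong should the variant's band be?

Most people would worry first about the bait being degraded, but these preparations are free of nuclease.

I'm more interested in our sorting things into intact and broken from one very strong input. Once a response has topped out, it no longer tells me how much capacity lies behind it. Bees trained on an odour blend can respond equally to all its components until these are diluted, probably because a strong smell triggers even a poor memory.

Our strong smell is RNA at 200 times Kd, and the poor memory would be reduced affinity. I calculate 99% bound for wild type and 92% for a tenfold weaker variant, which I couldn't distinguish by Coomassie. Washing could separate them if the variant lets go much faster, but I can't assume that moderate salt will cause that. We could file a real binding defect under "other".

So I predict a band close to wild type, perhaps a little weaker. A long, high-affinity channel can lose one backbone contact and still be recovered well, even if the residue is conserved and cells depend on it. The other contacts and saturation probably explain this, though labs disagree on the result and I need to check it here. Before classifying the variant, I'll normalise the bands to input, then titrate both proteins from 1 nM to 2 µM against trace RNA in a gel shift. I'll assign the category from the fitted Kd values.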